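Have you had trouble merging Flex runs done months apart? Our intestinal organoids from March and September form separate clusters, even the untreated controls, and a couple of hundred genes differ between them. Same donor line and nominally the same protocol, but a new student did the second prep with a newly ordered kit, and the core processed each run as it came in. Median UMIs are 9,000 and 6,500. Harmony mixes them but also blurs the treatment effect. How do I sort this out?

This is a common batch effect, and usually workable if both runs contain treated and control samples. Use Harmony only for annotation, on run alone and with theta lowered to 0.5 or 1. Test treatment on raw pseudobulk counts per replicate culture and cell type, using DESeq2 with ~ run + treatment. If a treatment appears in only one run, compare it with that run's controls.

For the cause, first compare probe set and Cell Ranger versions in the web summaries, since a new kit can mean different probes. Genes switching nearly on or off across all cell types point that way, and changing a single probe pair can be enough, because one may carry most of a gene's counts. Recount with shared probes, or drop the affected genes.

Next, look at prep and culture. FOS, JUN and heat shock genes suggest dissociation stress, while shifts in stem, cycling and differentiation genes suggest passage, medium or matrix. Compare both people's notes, including fixation time and storage. Depth alone is less likely, and downsampling March to match September will tell you quickly.

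Then plot the treatment fold changes from each run against each other. If they agree, you can proceed without identifying the culprit. If they don't, or treatment is confounded with run, repeat a small control and treated set with three cultures each. In future, store fixed samples at minus 80 following the 10x protocol and multiplex them together.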